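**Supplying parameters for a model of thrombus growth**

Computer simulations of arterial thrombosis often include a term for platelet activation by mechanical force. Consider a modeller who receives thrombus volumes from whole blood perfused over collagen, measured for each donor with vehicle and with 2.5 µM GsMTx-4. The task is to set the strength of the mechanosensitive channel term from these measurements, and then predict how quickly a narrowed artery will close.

Thrombus volume in whole blood depends partly on P2X1, an ATP-gated channel that GsMTx-4 also inhibits. Ectonucleotidases preserve its activity, and losing it entirely costs about a third of the volume. At 2.5 µM, the peptide suppresses its calcium response by some 40%. A term fitted to the vehicle comparison can thus absorb ATP signalling and make the simulated artery too sensitive to force. Suitable calibration data must have P2X1 blocked both with and without the peptide.

The experimenter first demonstrates full blockade. Washed platelets are loaded with Fura-2 and supplied with external calcium and 0.32 U/mL apyrase, which prevents desensitisation. Their response to 10 µM α,β-methylene ATP should vanish in 1 µM NF449. GsMTx-4 is tested in parallel, because the magnitudes above are not firmly established.

Each donation is then divided into four portions of equal solvent content. These receive vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N) or both compounds (NG). A thirty-second exposure to the peptide suffices before perfusion. The volumes yield two quantities per donor:

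- The percentage lost under P2X1 blockade is 100 × (1 − NG/N).
- That loss as a percentage of untreated volume is 100 × (N − NG)/C.

The model should be fitted to the step from N to NG with its own P2X1 contribution switched off, using the same denominator as the data. Subtracting either quantity from the simple estimate does not isolate an off-target term, because the pathways may overlap and blockade leaves a smaller thrombus.

Two checks precede fitting. Equal values of N and C call for investigation of desensitisation or antagonist failure, particularly in recalcified citrated blood. Stirred aggregation in response to collagen should also withstand GsMTx-4 if the effect depends on shear.

The fitted parameter represents the P2X1-independent, GsMTx-4-sensitive component. Piezo1 is its likeliest source, although drugs alone cannot establish this.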